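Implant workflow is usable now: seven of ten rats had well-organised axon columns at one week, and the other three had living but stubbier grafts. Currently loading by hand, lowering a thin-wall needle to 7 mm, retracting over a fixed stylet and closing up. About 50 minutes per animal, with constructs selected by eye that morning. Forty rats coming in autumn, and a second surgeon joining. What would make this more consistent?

Living but stubby grafts usually started short or were compressed. If your needle goes down open, my first suspect is brain entering the tip and squashing the graft against the stylet, since retraction only protects it during release. Standardise the constructs and their loading too. Photograph each construct in the dish and after loading, if visible. Set limits for culture age, diameter, continuous axon coverage and length, starting at about ±10% of target.

To find the weak step, deliver ten into 0.6% agarose and measure them again. Shortening during loading calls for a guide trough and gentle aspiration with a screw-driven syringe. Shortening on delivery can also mean stylet creep or sticking, so clamp the stylet independently to the frame, just touching the construct, and prewet the bore. Even if lengths hold, examine a few brains immediately after implantation, in thick cleared slabs, to separate placement problems from later contraction.

If axons are already bunched, try covering the loaded needle with a close-fitting polymer sheath, its end heat-sealed and slit to vent air and tear easily. At depth, pull it up to break the seal, then retract as usual. It widens the track by roughly 0.15 mm, so confirm that it helps before autumn.

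Then fix the timings. I'd start with insertion at 1 to 2 mm/min, needle retraction at 1 mm/min and a five-minute wait before removing the stylet. Level the skull, measure depth from dura and load just before insertion. Fifty minutes is reasonable, so I wouldn't chase speed.

Have the new surgeon achieve five consecutive full-length agarose placements, then do two or three supervised rats with histology. In autumn, balance treatments and construct batches across surgeons and days, and score grafts blind against written criteria. Seven of ten is a rough estimate, so allow for similar losses in your group sizes.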